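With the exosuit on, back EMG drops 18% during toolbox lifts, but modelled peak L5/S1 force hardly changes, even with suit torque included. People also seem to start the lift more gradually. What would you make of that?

Both results could be right. Back EMG can fall while spinal force stays similar because passive tissues take more load, abdominal co-contraction increases, or the suit itself adds compression. A gentler start could also lower EMG early on without affecting a later force peak.

Hand forces modelled from toolbox mass miss gradual load transfer, so they could inflate pickup peaks and hide a benefit. This varies between setups, so check against measured hand forces or look for pelvis residual spikes in both conditions.

I'd first compare EMG, net lumbar moment, suit torque and flexion at the instant of peak force. As a rough check, 20 Nm of assistance removes about 400 N of muscle force, before any strap compression is added back. If modelled extensor force doesn't fall, check the torque's sign, timing and the segments it acts on, and whether people reach further.

Then repeat with paced lifts and a slack suit control to separate assistance from technique, ideally using an EMG-informed model. For now, claim reduced muscle activity only.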